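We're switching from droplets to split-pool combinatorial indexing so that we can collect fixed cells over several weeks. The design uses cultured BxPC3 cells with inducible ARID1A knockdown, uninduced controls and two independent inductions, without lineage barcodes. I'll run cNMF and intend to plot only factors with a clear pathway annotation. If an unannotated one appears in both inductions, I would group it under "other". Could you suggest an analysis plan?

Give that factor its own plot. ARID1A-depleted BxPC3 cultures produce a recurrent factor that lacks a dominant pathway and has weak coexpression, yet captures nonrandom differences and tracks chromatin accessibility entropy. An annotation filter would discard it however the libraries were made. Its high-usage cells are less alike than those of coherent programs, so a state name would mislead too.

Scale usages to total one per cell. For each factor, use the top 20 genes and top 5% of usage-positive cells to calculate median cell-cell and gene-gene Pearson correlations over 200 draws of up to 100 cells.

The essential comparison is with scrambled data. Permute 1,500 variable genes plus the candidate's top 50 independently across cells, refit with the same factor count, and repeat 30 times. Score these identically and compare similarity using a two-sided, +1-corrected empirical P value. Without lineage barcodes, skip clone dispersion and get independent support by analyzing the inductions separately, matching factors by behavior as well as genes.

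Expect weak coexpression and below-null similarity in both. Then plot its usage beside the named programs as a recurrent signal without a shared state.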